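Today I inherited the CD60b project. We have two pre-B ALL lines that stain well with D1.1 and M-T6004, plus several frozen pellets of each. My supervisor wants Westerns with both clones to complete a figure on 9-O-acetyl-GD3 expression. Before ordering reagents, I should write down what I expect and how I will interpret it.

I expect lanes full of bands. Although the antigen is named for a lipid, both clones recognize a glycan, and similar sugars occur on proteins, where 9-O-acetyl groups can persist through SDS-PAGE and transfer. I will look especially near 100 kDa, for the band attributed to sialylated nucleolin, and near 75 kDa. Those positions come largely from a single line, so ours could differ.

First, I will make lysates in 1% Triton X-100 at pH 7.4. Adjacent strips will get each clone, anti-nucleolin, or an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid.

Next, I will bind lysate to Cancer antennarius lectin with 50 mM calcium chloride, elute with 200 mM citrate, and compare input, flow-through and eluate. Only a few bands should be retained. Many reactive proteins and much nucleolin will pass through, so antibody binding alone does not prove O-acetylation.

Sialidase treatment of the eluate should remove the 100 kDa band and bring nucleolin down to roughly 75 kDa. The clones may still see a doublet there, reflecting either resistant sialic acids or sialic-acid-independent binding. The Clostridium perfringens enzyme prefers α2,3 linkages, and O-acetylation may inhibit it.

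For identity, I will immunoprecipitate nucleolin and blot with both clones. This matters most for D1.1, whose assignment lacks the direct support that M-T6004 has. Unknown bands will go for mass spectrometry.

Then I will incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. If only active enzyme abolishes probe binding, the protein is O-acetylated. Each antibody needs its own strips, because its requirement for the modification on these proteins is untested.

Our existing staining may overstate the ganglioside by an unknown amount. The figure therefore also needs a thin-layer immuno-overlay of lipids extracted without alkaline treatment.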